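Dear student,

A sham suture is meant to show what surgery does to a rat's eye without the high pressure of experimental glaucoma. Yet one that merely lies flat can raise pressure weeks later, probably by tightening. The controls then lose retinal cells too, and the disease looks milder than it is.

Something similar troubles experiments that steer neurons with light. Mice lacking the light-sensitive protein should still favour an unfamiliar maze arm, but illumination through the delay and test can leave them indifferent, perhaps through distraction. Both controls acquire the very deficit under investigation. Now consider your proposal.

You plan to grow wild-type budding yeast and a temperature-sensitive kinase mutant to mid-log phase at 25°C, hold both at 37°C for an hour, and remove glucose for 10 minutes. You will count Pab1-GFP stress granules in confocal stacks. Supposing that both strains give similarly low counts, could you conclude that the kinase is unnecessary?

Nothing in this design shows how an undisturbed control behaves. Two groups can agree simply because their shared handling has impaired both. Your warm incubation is the suture or the light, and your wild type is the animal presumed unaffected. You might therefore discard a kinase that matters, when the assay had no room to reveal it.

In yeast, an hour at 37°C can by itself inhibit granule formation on glucose withdrawal. Heat-induced chaperones might explain this, but that is untested. Split each culture, keep half at 25°C, and give the rest just 10 minutes in prewarmed 37°C medium before starvation. Should wild type still respond poorly, use less heat. Don't starve for longer, since granules can start dissolving by 30 minutes. If both strains respond well, try an hour at 33°C, and verify kinase inactivation before accepting the negative.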